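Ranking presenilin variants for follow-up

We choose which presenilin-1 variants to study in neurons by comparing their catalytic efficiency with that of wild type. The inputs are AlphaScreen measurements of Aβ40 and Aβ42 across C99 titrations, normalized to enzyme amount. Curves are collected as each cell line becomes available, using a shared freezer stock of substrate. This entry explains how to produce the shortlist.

Efficiency, Vmax/Km, is the curve's slope at low substrate, exactly where frozen C99 can give scatter, lags or steps. These worsen with storage, especially beyond a week, so assay date could masquerade as a variant effect.

1. Rerun variants beside wild type, using C99 immediately after purification. This is the essential step, because a strong plateau does not validate stored substrate.
2. Read promptly against standards containing matching C99, since aggregation increases with time and C99 competes for antibody.
3. Make serial dilutions of low-substrate reactions, and require that calculated Aβ times dilution factor holds steady within replicate error. Aggregates probably inflate the signal by bridging beads, which synthetic standards do not reveal.
4. Repeat with newly purified substrate if no dilution range passes, because more wells only reproduce the bias.
5. Fit v = Vmax[S]/(Km + [S]) for each product, then rank apparent Vmax/Km relative to wild type.

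Do not correct older curves numerically. The evidence is qualitative and comes from a single laboratory, and the Km error has no known size or direction.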